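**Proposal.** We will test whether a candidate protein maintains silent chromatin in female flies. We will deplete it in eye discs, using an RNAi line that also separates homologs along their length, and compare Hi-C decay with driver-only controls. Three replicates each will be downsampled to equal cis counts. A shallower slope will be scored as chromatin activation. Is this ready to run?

**Review.** Unequal depth would be the standard objection, and your downsampling answers it.

The treatment, though, removes a physical support from the structure whose shape is your readout. Anything released from a support may settle into a new shape while its internal state stays the same.

Here each homolog supports the other. Active chromatin does decay more slowly, but simulations predict the same direction from unpairing alone, probably because a single fibre is floppier and meets distant sites relatively more often. This is the reverse of what simply losing inter-homolog reads would suggest. You could therefore report a silencing function for a protein that only holds homologs together. The prediction rests on one model, so treat it as an alternative to be tested.

Please add a separate pairing control. Model the chromosomes with 10 kb beads carrying the control discs' states, first tethered according to your pairing estimates, then started apart and allowed to refold untethered. Keep everything else fixed. From a few hundred trajectories, count contacts within 160 nm and fit the same range as the data, initially 50–375 kb. Break down both sets of curves by chromatin state. If all states shift similarly, by about the simulated amount, do not score the result as activation without independent evidence.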